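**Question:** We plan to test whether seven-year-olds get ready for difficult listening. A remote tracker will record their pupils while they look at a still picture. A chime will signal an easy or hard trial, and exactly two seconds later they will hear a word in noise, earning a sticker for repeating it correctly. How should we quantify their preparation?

**Best answer:** Notice how little time may separate the start of what you want from the point where you must stop measuring it. A slowly responding system shows a fresh input first as a change of pace, and only later as a sizeable displacement.

Adults seem to save their preparation until a predictable target is nearly due. If children do too, their pupils will barely have separated by the word, and mean size against a pre-chime baseline could falsely suggest that they ignore warnings. That needs checking at this age.

Measure how fast the pupil widens. Start from the adult window, about −700 to +300 ms around word onset, and fit a line to each child's cleaned average for each difficulty. Children may time things differently, so locate the final rise with all trials pooled and fix your start there. Report size as well, and check whether hard-trial slopes are steeper, and remain so when you nudge the window.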